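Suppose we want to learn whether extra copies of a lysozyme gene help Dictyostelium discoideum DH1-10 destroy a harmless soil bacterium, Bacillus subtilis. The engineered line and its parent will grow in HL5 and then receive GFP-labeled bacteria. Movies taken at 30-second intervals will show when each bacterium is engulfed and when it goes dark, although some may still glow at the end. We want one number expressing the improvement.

Most people would take whichever flasks are ready and compare average lifetimes. That ignores both the control's speed and the cultures' growth history.

A recorded lifetime is the frame of darkening minus the frame of engulfment, so it carries an error of about one frame. If the control lifetime is t and the new line removes a fraction f of it, the difference is f × t. With f = 0.25, a two-minute baseline gives one frame of difference, while a 16-minute baseline gives eight. A fast control can therefore obscure a real gain.

With Klebsiella pneumoniae KpGe as prey, DH1-10 grown to 2–5 × 10⁶ cells/mL gives a fluorescence half-life near a quarter of an hour, versus the few minutes anticipated for sparse cells. Dense growth probably accounts for this, but whether Bacillus would last longer too is unsettled. If it does, t changes with harvest density, and mismatched flasks could create a false difference. The procedure follows from these two risks.

1. Grow the parent to about 7 × 10⁵ and 3 × 10⁶/mL for the same day. Load equal amoeba numbers with one Bacillus suspension, time about 30 bacteria each, and count uptake. Repeat once.
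2. Stay with sparse cells if they are slow enough. Adopt dense cells if they alone are slow and eat normally. If both are fast or dense cells eat poorly, first try sparse cells with more frequent frames and more events.
3. Harvest both lines at the selected density, record the counts, and confirm similar uptake. Track about 30 bacteria per line in each of eight independent experiments.
4. Estimate S(t), the fraction still fluorescent at time t after engulfment, by the Kaplan–Meier method. Censor bacteria still glowing when tracking ends, since dropping them would shorten the apparent lifetime.
5. Integrate S(t) over 0–75 minutes. This area is the mean fluorescent lifetime within that window, so 100 × parent area / engineered area exceeds 100 when destruction is faster.

Calculate that ratio once per experiment, treat experiments as replicates, and report the improvement for the density you used.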